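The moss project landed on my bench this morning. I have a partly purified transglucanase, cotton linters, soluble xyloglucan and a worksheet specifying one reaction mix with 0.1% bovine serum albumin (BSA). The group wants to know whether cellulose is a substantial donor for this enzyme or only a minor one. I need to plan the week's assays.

If I simply follow the worksheet, I could label cellulose a minor donor when the enzyme is merely stranded on the fibres. Raising BSA to around 3% can relieve much of that suppression without doing much to soluble activity. The mechanism is unproven and may not carry over to moss, so I need two checks.

The titration matters most. Both donors get 0, 0.1, 0.5, 1, 3, 5 and 10% BSA at one temperature, with the linters always receiving 20 µl per 20 mg. If both rates rise, I should suspect general stabilisation. If only the cotton rate rises, I am probably seeing a surface effect.

For retention, I will keep each mix on linters overnight, humid and lacking acceptor, then elute for six hours. Eluate activity on xyloglucan, divided by that of a control treated alike without linters, gives recovery. Better recovery with more BSA would support adsorption.

I will compare donors at the smallest dose that brings cotton near its maximum, and record that dose. The ratio still will not tell me cellulose's share in living moss walls.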